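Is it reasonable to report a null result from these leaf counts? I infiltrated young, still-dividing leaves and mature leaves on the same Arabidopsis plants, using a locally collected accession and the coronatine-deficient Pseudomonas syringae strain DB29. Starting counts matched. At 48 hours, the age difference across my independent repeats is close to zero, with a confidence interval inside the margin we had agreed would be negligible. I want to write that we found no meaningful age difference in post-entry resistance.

Yes, report it as planned, naming the strain, accession and growth conditions. Give the mean log₁₀ CFU/cm² for young leaves minus that for mature leaves, with experiment as a block, and show the confidence interval against your chosen margin. Include the day-zero counts.

Equal growth does deserve suspicion when the only inoculum is wild-type DC3000. That strain can conceal the greater resistance of mature leaves, probably because its coronatine turns down salicylic acid defenses within the tissue. Someone in that position should infiltrate a coronatine-deficient mutant alongside the parent before calling resistance equal.

You used DB29, which makes no coronatine, so that explanation cannot account for your result. You already have the comparison they would be missing, and your young leaves were at the right stage. Adding the parent would tell you about susceptibility to the parent, which your claim doesn't require.

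Reports on leaf-age effects disagree anyway, so a null is credible. Plot each repeat separately to check that it holds consistently in your hands, then write it up.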